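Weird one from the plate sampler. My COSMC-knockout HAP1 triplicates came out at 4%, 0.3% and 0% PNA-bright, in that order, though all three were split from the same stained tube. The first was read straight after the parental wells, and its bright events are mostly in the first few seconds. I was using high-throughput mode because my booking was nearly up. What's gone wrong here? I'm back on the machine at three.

That's carryover from the parental wells. The bright events arrive early and fade across replicates of one tube, and high-throughput mode typically rinses less between samples. Your knockout looks fine.

For three o'clock:

- Run the knockouts first and the parental cells last, with two buffer wells between groups.
- Use standard mode with the largest wash volume, or load tubes by hand if time is tight.
- Record a buffer well straight after the parental wells. Bright cells there confirm carryover.
- If blanks stay dirty, run the cleaning cycle and ask the facility to check the probe wash.

For the existing data, plot PNA against time. You can exclude the opening seconds equally from every well if you note it, but use the rerun for any figure.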